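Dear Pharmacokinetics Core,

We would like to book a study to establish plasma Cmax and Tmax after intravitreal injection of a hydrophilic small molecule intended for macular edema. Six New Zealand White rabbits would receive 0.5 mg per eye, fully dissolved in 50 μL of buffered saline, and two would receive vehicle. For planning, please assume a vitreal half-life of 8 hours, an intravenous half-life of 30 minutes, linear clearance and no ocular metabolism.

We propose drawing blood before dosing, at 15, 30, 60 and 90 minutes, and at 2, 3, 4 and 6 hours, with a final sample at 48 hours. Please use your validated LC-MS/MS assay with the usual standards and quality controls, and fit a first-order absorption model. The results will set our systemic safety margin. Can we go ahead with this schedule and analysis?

With an 8 hour vitreal half-life and a 30 minute intravenous half-life, escape from the eye will govern the plasma curve. A first-order model puts the peak at about 2.1 hours, followed by a slow decline to roughly three quarters of that level at 6 hours. On those terms your schedule brackets the peak, and the long vitreal half-life alone would not worry me.

However, that model treats the dose as a well-mixed depot that feeds the blood immediately. Your drug is fully dissolved, so I can dismiss a dissolution delay, and your assumptions exclude ocular metabolism and saturable clearance. But the 50 μL lands in a largely unstirred gel and must diffuse several millimeters to leave. Because it is hydrophilic, it may also cross the retinal pigment epithelium poorly, sending much of the dose forward through the aqueous humor before it reaches blood.

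How much could that matter? Rabbit aqueous turns over with a half-life of roughly an hour. If most of the dose takes that route, this step alone moves my estimate of the peak to between 4 and 5 hours, and diffusion could push it to 6 or beyond. I cannot tell the split between routes from the half-life, so an early peak remains possible, but a late one is a real risk. Experimental results on such delays are mixed, with some drugs peaking late and others early.

In that case you would have a curve still rising or level at 6 hours, then nothing until 48 hours, when I expect only a few percent of the peak to remain. Even a perfect assay could not locate the maximum in that gap. The model might still return a tidy answer, and any underestimate of Cmax would flatter your safety margin. Since the peak should be broad, I expect the error to be modest for Cmax and larger for Tmax.

I would therefore book the study with a revised schedule, moving the 15 minute, 90 minute and 3 hour draws to 8, 12 and 24 hours. I am fairly confident this will bracket the peak without taking more blood. Base the margin on each rabbit's observed Cmax, and report observed Tmax, keeping the fitted model as a secondary description.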